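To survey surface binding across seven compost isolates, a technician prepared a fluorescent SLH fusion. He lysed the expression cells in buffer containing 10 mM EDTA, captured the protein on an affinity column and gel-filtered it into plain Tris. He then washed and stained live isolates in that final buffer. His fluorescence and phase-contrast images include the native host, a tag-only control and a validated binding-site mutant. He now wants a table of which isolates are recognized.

Score the existing images against their controls, counting only intact cells. The justification comes from tracing how a cell ends up dark.

A working probe labels the sites that are both present and reachable, so

available sites = original sites × fraction retained × fraction of those accessible.

To describe a native surface, the assay should leave both fractions at their natural values. When EDTA reaches the test cells, it may increase access while reducing retention, because it loosens lipopolysaccharide and S-layers. A single image cannot separate those effects. That is when each species, however unlikely a binder, needs an untreated partner sample.

In this workflow, EDTA touched only the cells that produced the protein. Two columns removed it before the probe met any isolate, so it altered neither fraction, and the images already show untreated surfaces.

He should confirm that the host is labeled, then enter an isolate as positive if its signal exceeds both the tag-only and mutant controls at matched exposure. The remaining strains can be entered as having no detectable surface binding, with no further staining.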